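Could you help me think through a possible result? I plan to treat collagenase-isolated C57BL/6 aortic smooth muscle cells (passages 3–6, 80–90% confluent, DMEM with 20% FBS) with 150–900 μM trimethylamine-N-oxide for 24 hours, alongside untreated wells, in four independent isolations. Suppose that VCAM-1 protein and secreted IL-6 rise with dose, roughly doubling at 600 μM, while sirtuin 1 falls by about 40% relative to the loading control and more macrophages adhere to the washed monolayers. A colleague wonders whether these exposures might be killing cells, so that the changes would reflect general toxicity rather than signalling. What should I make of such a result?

Let's start with what killing would require. Dying cells can release IL-1α, which induces IL-6 and VCAM-1 in their neighbours, so your colleague has a plausible mechanism. But TMAO is a compatible osmolyte that cells generally tolerate at millimolar levels. Our top dose adds about 0.9 mOsm to roughly 300, and its general effects on protein folding need far higher concentrations. Substantial death within 24 hours in well-fed, nearly confluent cells is unlikely. Simply losing cells also wouldn't lower sirtuin 1 relative to the loading control.

Now let's walk through what else touches the cells. Collagenase can clip surface proteins, but that was at least three passages ago. Plastic and DMEM with 20% serum favour a synthetic phenotype and set the baseline IL-6, equally in every well. Washing could expose plastic that macrophages stick to, but mimicking a dose response would require dose-dependent gaps in the monolayer. We would see those under the microscope, and they wouldn't explain the protein changes.

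The one addition that tracks dose is the stock itself. TMAO dissolves readily in water or medium, needs no organic solvent and won't appreciably shift buffered medium's pH at these levels. Endotoxin could imitate the response, but we are adding at most about 0.1 mg/ml of a synthetic compound, and nothing here suggests contamination.

We should therefore read this as dose-dependent inflammatory activation of the smooth muscle cells by TMAO, with general toxicity an unlikely explanation. An LDH measurement against a medium-only blank, since serum contains LDH, would answer your colleague cheaply, and we would expect it to be flat. The result applies to concentrations well above usual plasma levels. Showing that the sirtuin 1 fall drives the response, or that VCAM-1 mediates adhesion, would take restoration and blocking experiments respectively.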